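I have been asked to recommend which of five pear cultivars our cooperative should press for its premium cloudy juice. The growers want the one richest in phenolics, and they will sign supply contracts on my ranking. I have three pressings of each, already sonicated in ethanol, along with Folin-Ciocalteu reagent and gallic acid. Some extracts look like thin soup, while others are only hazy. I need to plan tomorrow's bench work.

I must run the colour reaction on resuspended, cloudy extract and filter only just before reading at 760 nm, using 0.22 μm nylon for samples, standards and blanks alike. Even after sonication, particles probably hold reactive material. Clearing them first could cost a fifth to a third of the signal, and hard centrifugation is no remedy. That loss could differ between cultivars and reorder my ranking. Evidence for this is narrow, so I will try both orders on my thickest and thinnest extracts before recommending a pear.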